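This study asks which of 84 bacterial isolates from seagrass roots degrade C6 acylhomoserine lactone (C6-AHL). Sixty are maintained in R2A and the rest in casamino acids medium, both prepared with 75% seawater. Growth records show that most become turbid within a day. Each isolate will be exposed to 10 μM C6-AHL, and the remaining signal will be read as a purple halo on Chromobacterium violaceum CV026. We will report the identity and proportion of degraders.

Isolates will be grown in their usual media, but all AHL incubations will use pelleted cells in phosphate-buffered saline (PBS). Both seawater media can eliminate the halo with no cells present, so dosing the cultures directly could classify the entire collection as degraders. The cause is unsettled, and we will not assume that buffering the media prevents it.

1. Before screening, we will confirm that AHL incubated in cell-free PBS under assay conditions gives a strong halo.
2. We will centrifuge 0.5 mL of each turbid culture at 7,000 × g for 5 minutes, remove all medium, and wash once with PBS.
3. Pellets will be resuspended in 0.5 mL of 1× PBS containing 10 μM C6-AHL and shaken at 30°C and 150 rpm for 24 hours. Cell-free PBS with and without AHL will be treated identically.
4. We will verify that the final pH is below 7.5, since alkalinity itself inactivates AHL.
5. After pelleting, equal supernatant volumes will go into 6 mm wells in LB agar overlaid with 5 mL of 0.7% soft agar containing overnight CV026 diluted 1:100. Plates will be read after 24 hours at 30°C.
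6. Absent or reduced halos will count as hits only when the incubated AHL control is clearly purple. Nearly universal positives will be investigated as an artifact.
7. Hits will be retested with cells killed at 100°C for 15 minutes. Persistent halo loss will be flagged as possible adsorption or heat-stable activity.
8. Depletion will be confirmed by ethyl acetate extraction and liquid chromatography with mass spectrometry, with percent loss calculated as 100 × (1 − sample signal / incubated control signal).

Negatives will be reported as having no detected activity, because pelleting discards secreted enzymes and PBS may stress salt-dependent isolates. Any saltier buffer must first pass step 1.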